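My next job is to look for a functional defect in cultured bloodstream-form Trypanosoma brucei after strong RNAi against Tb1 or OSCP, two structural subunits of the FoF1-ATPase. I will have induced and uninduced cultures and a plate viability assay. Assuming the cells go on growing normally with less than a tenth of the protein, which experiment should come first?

I should titrate carboxyatractyloside, the ADP/ATP carrier inhibitor, on both cultures and divide the uninduced IC50 by the induced IC50. Knockdowns like these become at least ten times more sensitive to it. Oligomycin would give me only about a twofold change, and live-cell TMRE can look entirely normal. The cells also lose roughly half their carrier protein, so the ratio alone will not tell me that ATPase is missing. I will run the plates first, and report ATPase loss once blue native blots show fewer FoF1 complexes.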